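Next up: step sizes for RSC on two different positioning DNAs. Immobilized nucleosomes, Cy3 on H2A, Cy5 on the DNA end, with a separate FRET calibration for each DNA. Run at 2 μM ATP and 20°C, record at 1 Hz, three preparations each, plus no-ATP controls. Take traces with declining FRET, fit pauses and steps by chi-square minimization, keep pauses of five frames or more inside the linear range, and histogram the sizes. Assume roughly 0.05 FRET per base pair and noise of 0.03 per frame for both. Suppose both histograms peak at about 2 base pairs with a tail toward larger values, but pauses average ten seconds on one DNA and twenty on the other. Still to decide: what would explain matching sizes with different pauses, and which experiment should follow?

The obvious reading is that RSC sets the step size, while DNA sequence sets the wait between steps, perhaps through histone contacts or DNA flexibility.

That would fail if 2 base pairs were merely the smallest step the fit could detect, giving both DNAs the same artificial peak. A 1 base pair step is 0.05 FRET. With ten frames on each side, the error on a step is roughly 0.013, and with twenty it is roughly 0.01, so such steps would typically stand about four to five standard errors clear. Some will be missed beside short pauses, but if they dominated, they would show plainly, especially on the slower DNA. Dropping pauses under five frames will merge some steps and feed the tail, so the large values need not be single events.

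Next, titrate ATP on both DNAs. Pauses that converge at saturation would implicate ATP binding, while a persistent gap would implicate a later, sequence-sensitive transition. The reading holds: both DNAs move in steps of about 2 base pairs, at different rates.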